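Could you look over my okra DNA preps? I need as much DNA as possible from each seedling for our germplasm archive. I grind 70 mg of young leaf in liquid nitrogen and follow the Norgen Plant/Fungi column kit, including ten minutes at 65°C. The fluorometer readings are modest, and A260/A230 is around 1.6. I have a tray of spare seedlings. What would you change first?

A column's yield reflects how much DNA binds, as well as how much the tissue releases. With this CTAB-based kit, heating can lower recovery, possibly by dissolving mucilage that hinders binding. I would therefore lyse for ten minutes at about 25°C. Young eudicot crop leaves often give around half as much again this way, sometimes triple, and A260/A230 tends to improve.

The benefit is unconfirmed in okra, so split about ten spare frozen powders equally between the two temperatures and compare each pair by fluorometry. Keep 65°C for grasses and SDS-based kits.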